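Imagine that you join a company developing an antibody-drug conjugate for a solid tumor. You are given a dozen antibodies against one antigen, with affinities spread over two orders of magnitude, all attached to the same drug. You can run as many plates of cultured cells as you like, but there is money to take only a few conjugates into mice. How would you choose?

Most people keep whatever outkills the isotype control, and that rule can throw away the winner. Take pyrrolobenzodiazepine conjugates against GPC3 in liver cancer. A binder of about 50 nM with a fast off-rate looks like isotype in the dish, probably because nonspecific killing sets in before it can deliver much. Yet at low doses in mice, it keeps down tumors that escape tighter binders.

Those tighter binders sit beside the vessels and disappear from blood earlier. The leading explanation is that the target captures and removes them, although epitope, molecular size or clearance unrelated to the target could be responsible.

Your antigen may or may not follow suit, so test your filter. Take one reject that binds and internalizes, your best killer, and isotype. Match drug loading and molar dose. Now, the crucial part: give both a fully active dose and a third of it, and wait six or seven weeks. High doses produce ties, and early endings miss regrowth.

If the reject beats isotype and at least keeps pace where your favorite falters, abandon the filter and choose on lasting low-dose control and tolerability.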